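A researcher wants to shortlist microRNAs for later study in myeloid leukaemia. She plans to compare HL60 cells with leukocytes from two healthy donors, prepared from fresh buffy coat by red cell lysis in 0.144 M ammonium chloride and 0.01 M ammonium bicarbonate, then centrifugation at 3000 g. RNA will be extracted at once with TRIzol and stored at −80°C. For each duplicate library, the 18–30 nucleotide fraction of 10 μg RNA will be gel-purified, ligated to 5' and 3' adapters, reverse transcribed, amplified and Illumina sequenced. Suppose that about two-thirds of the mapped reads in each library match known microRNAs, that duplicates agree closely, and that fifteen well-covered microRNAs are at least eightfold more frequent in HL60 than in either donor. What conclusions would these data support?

A donor leukocyte spends some hours in blood and buffy coat, then typically about ten minutes in ammonium chloride. Red cells take up the salt rapidly through their abundant anion exchanger and burst, while the leukocyte undergoes a transient pH and volume disturbance. It is then pelleted rather hard and dissolved in TRIzol, which stops both its responses and its nucleases. Stress signalling may begin during these steps, but most mature microRNAs are protected by Argonaute and turn over in many hours to days. An eightfold loss during such brief handling is unlikely.

Any damaged cell could release ribosomal and messenger RNA fragments small enough to pass size selection. Yet about two-thirds of mapped reads in every library are known microRNAs, so fragments have not swamped them. Producing an eightfold difference by dilution would require the donor microRNA fraction to fall to about 8%, far below that observed.

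The cells' earlier histories matter more. An HL60 cell is an immature myeloid cell dividing continually in culture medium, whereas a donor cell is usually a mature, nondividing neutrophil, lymphocyte or monocyte. Each reaches TRIzol with essentially its own microRNA profile, but differences in lineage, maturation and proliferation can readily reach eightfold. This limits the explanation of the differences without undermining their use in a first screen.

The data support the conclusion that these fifteen microRNAs are reproducibly enriched, as a share of the small RNA population, in HL60 relative to these two donors' leukocytes. They form a reasonable shortlist, although they are not yet shown to be leukaemia-specific or causal. The next step is to confirm them by RT-qPCR and compare primary leukaemic blasts with normal CD34-positive cells or myeloid precursors.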